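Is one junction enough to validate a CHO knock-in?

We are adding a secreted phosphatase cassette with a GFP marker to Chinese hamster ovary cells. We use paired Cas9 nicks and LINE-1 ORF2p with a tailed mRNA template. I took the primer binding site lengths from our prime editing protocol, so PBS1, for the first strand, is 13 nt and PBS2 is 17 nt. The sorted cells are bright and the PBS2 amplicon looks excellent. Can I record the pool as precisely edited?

You need to sequence the PBS1 end first, because that is where this system tends to go wrong. With your lengths, it could be only about half clean while PBS2 is above 95%. ORF2p is drawn to poly(A) and will extend an imperfectly paired primer, so the flap seems able to start on the tail despite having a perfect match nearby. Such cells still express GFP and pass your sort.

Amplify the two ends separately from independent transfections. Cut gels and set analysis windows generously enough to keep insertions of tens of bases and deletions of 40–80 bp. Report indel-free reads over all quality-passing reads for each end.

Next, compare the common bad alleles with your complete mRNA. Look for the stretch between PBS1 and the tail, often with an A/T run or a second PBS1 copy. If these dominate, remake both sites at around 30 nt, which may get you to about 80% clean with similar efficiency. Avoid jumping to 50 nt, which can reduce insertion. For other persistent errors, change guides.

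These rough figures come from limited work in human cells, so check both ends again in CHO and confirm the payload with long reads.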